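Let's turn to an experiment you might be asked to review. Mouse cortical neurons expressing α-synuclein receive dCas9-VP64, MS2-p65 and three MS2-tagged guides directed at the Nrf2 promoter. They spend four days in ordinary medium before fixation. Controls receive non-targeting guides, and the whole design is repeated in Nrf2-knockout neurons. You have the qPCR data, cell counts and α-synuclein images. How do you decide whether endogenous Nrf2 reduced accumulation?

You may remember that target gene induction can mislead us in these cells. When people lift Nrf2 repression with trichostatin A and then add tBHQ, the targets can rise while α-synuclein stays put, perhaps because tBHQ imposes oxidative stress of its own. With such drugs, we compare neuronal Jun at equal Nrf2 activation before choosing one.

Now look at what these neurons received. Nrf2 was switched on at its promoter, and no chemical activator entered the dish. There is no compound to titrate or replace, so we analyse the experiment in the ordinary way.

First, confirm that Nrf2 mRNA and targets such as Hmox1 and Nqo1 rose relative to the non-targeting controls. Check that cell counts are comparable. Then quantify α-synuclein per neuron, blind to condition, and compare guide groups across independent preparations. Finally, ask whether the effect disappears in the knockouts.

Four days is about long enough to expect a reduction. If you find one that requires Nrf2, accept it: endogenous Nrf2 lowered the protein burden in these cultures.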